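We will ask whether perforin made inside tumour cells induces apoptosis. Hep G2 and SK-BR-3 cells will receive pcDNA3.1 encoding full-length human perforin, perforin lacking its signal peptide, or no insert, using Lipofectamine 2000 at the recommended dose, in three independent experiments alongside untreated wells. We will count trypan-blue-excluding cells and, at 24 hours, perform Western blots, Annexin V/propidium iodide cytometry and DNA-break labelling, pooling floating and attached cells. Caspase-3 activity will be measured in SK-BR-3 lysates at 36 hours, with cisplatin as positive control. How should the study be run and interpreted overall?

The main concern is that lipofection and forced protein expression can themselves kill cells. Empty vector compared with untreated wells measures the lipid and DNA contribution, which is usually modest at the recommended dose and can be allowed for. Empty vector does not reproduce the burden of making a protein, but ordinary proteins expressed from pcDNA3.1 seldom cause substantial apoptosis within 24 to 36 hours. That burden could explain a marginal excess, but is unlikely to explain a large one. An unrelated secreted protein would be a useful follow-up if the effect is small.

A second concern is that membrane damage could admit Annexin V and mimic apoptosis. Propidium iodide identifies such leaky cells, while DNA-break labelling and caspase-3 activity provide separate evidence. Pooling floating and attached cells prevents selective loss of the dying population.

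The study can therefore run as planned, with each perforin construct compared against empty vector and expression confirmed by blotting. Fewer viable cells, more Annexin-positive, propidium-negative cells, more DNA breaks and raised caspase-3 activity would together support perforin-induced apoptosis, with the caspase evidence applying to SK-BR-3 only. Dye uptake without the apoptotic markers would suggest lysis. Differences between the constructs, at comparable expression, would indicate whether entry into the secretory pathway matters.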